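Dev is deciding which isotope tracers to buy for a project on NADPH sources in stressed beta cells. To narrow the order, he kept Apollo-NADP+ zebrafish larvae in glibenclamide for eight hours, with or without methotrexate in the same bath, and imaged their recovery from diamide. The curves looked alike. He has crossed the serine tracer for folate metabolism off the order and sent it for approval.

Dev should hold that decision. Eight-hour methotrexate can conceal folate dependence, possibly because it also inhibits NAD kinase and stops stress from enlarging the NADP+ pool. Pool measurements would be needed to confirm that explanation.

He should repeat the full eight-hour stress, adding 50 µM methotrexate or vehicle for the last hour only. For each larva, he should subtract pre-diamide anisotropy from anisotropy after ten minutes of washout. A more negative value with methotrexate justifies buying the tracer, even if half-times match, because the expected defect is incomplete recovery.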